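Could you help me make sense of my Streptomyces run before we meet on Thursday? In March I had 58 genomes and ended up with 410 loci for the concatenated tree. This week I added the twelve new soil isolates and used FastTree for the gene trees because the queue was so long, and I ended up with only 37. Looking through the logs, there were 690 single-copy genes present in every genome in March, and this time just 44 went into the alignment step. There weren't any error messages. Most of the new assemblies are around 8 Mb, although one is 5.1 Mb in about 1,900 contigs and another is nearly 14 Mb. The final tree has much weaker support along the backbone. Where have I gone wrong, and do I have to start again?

You don't need to start again. The two odd assemblies are almost certainly the problem. The drop from 690 genes to 44 happened before any trees were built, so FastTree didn't cause it. Because a gene must occur exactly once in every genome, one bad assembly can remove hundreds without an error, and having only 37 loci would explain the weak backbone.

The 5.1 Mb assembly in 1,900 contigs is probably incomplete, with many genes missing or broken. The 14 Mb one is suspiciously large even for Streptomyces and may contain two organisms, making single-copy genes appear duplicated.

To confirm this, open the ortholog count table, take the families that are single-copy in all 58 original genomes, and count how many are missing or duplicated in each new isolate. I'd expect absences in the small assembly and duplicates in the large one. Also run CheckM on all twelve, aiming for at least 95% completeness and under about 5% contamination, since a normal size doesn't guarantee quality. If the losses are spread across all twelve instead, check that annotation and clustering settings match March's.

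Then remove the failures and rerun from ortholog clustering, keeping your existing annotations. You should get back to several hundred genes, though probably fewer than 690 because added diversity shrinks the core. If the count stays low, accept genes that are single-copy in at least 95% of genomes, treating missing or duplicated copies as gaps. Use March's tree method for the final version, because FastTree's supports can change which loci pass your filter.

For Thursday, bring the quality results, the recovered gene count and, if there's time, a provisional FastTree tree of the concatenated alignment. The small assembly will probably need resequencing, and the large one's culture should be restreaked from a single colony first if it proves mixed.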